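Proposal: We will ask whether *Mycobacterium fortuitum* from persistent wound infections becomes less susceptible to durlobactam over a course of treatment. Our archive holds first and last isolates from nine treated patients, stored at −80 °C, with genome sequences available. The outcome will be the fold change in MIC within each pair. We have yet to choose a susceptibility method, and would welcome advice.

Review: The open choice matters, because a fold change can depend on how the cells are grown. Resistance that is obvious in one format may scarcely appear in another, so a negative finding may say more about the method than about the isolates.

The default would be broth microdilution. If your organism behaves like its relative *M. abscessus*, that would understate the changes and make treatment seem to have had no effect on susceptibility. This is only a suspicion, since the evidence comes from one strain background of that species and the mechanism is unknown.

In *M. abscessus*, acquired durlobactam resistance, notably through PonA1 loss, can increase the agar MIC over sixteenfold with at most a doubling in broth. I would make agar dilution primary and run broth from the same cultures. Start with 7H10, twofold dilutions from 1 to at least 128 mg/L, and 15 µL spots at an OD600 of 0.05. Validate the range and five-day reading with an *M. fortuitum* reference. A repeatable rise of fourfold or more on agar alone would show that broth misses resistance in your species too.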